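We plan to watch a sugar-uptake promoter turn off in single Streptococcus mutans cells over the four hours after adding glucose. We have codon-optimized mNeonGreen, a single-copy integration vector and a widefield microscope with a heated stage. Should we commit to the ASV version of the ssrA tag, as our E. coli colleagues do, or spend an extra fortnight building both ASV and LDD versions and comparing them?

**Best answer:** Your first option imports a balance between speed and signal that was settled in a different host. Shortening a protein's life shrinks the pool present while it is still being made, and how far that pool shrinks depends on the cell. A setting that is moderate in one place can fall below detection in another.

For you, that would mean cells that look repressed before any glucose arrives. There is a specific reason to suspect it. In the related S. pyogenes, ASV makes single-copy mNeonGreen almost invisible by widefield, a loss that its decay rate doesn't account for and that remains unexplained. LDD, often used as the stable control, keeps those cells visible and still loses about half its signal in three hours once translation is blocked. Neither behaviour is assured in S. mutans.

Spend the fortnight. Put both endings on the full S. mutans ssrA tag, and integrate them at the same site as untagged and promoterless controls. Image growing cells first, and discard any version that doesn't clearly exceed the promoterless strain. Next, block translation with an antibiotic to which your strain is susceptible, and measure background-subtracted fluorescence hourly. If LDD is visible and fades appreciably within your four hours, choose it.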